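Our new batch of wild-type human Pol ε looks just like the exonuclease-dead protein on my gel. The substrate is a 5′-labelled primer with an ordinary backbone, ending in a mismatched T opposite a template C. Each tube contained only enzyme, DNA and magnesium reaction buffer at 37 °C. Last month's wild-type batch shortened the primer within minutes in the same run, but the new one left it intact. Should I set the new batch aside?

Set it aside. Healthy Pol ε can resemble exonuclease-dead enzyme when copying through C with dGTP missing and the other dNTPs high, although reports are mixed and that needs checking on your own templates. Your tubes contain no dNTPs, so read-through cannot occur. You measured excision directly, and the older batch shows that the substrate and buffer work.

Repeat the time course with a fresh aliquot at matched protein concentration, plotting shortened primer as a fraction of total lane signal. If excision is still absent, verify the construct and purify again.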